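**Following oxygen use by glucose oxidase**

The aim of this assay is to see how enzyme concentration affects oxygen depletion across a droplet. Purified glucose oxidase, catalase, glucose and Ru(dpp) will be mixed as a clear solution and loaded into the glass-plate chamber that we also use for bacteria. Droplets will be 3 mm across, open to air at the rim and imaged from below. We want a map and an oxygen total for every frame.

Convert the entire droplet with a matching calibration. Dense bacterial droplets in this chamber need different treatment because immotile cells crowd into an anoxic core, where the signal dims and falsely indicates oxygen. This assay uses dissolved enzymes in a clear solution, so there are no cells to form such a core.

1. **Fix the imaging conditions.** Keep the spacer, dye concentration, temperature, lamp setting and exposure the same throughout, because each affects brightness. Use brief exposures to limit bleaching.

2. **Collect background and flat-field images.** Apply them to standards and samples alike, so that camera offset and uneven lighting do not appear as oxygen gradients.

3. **Record the zero-oxygen intensity, I₀.** Seal a portion of the complete mixture, with glucose in excess, and wait for its brightness to level off. The enzyme removes the oxygen and leaves a standard that closely matches the sample.

4. **Record the air-saturated intensity, I_air.** Use an air-equilibrated mixture without glucose, so that it consumes no oxygen. Calculate K = (I₀/I_air − 1)/c_sat, where c_sat is the oxygen concentration at air saturation.

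5. **Start the reaction and image promptly.** Note the delay after adding glucose, because consumption begins on mixing.

6. **Convert every pixel within the liquid.** For intensity I, use c = (I₀/I − 1)/K. Expect the centre to brighten as its oxygen is used, while the rim stays dimmer as air resupplies it. A centre that reaches zero is a valid reading here.

7. **Add up the oxygen.** Multiply each concentration by the pixel area and chamber depth, then sum. Divide by droplet volume when comparing droplets, and keep their radii similar so that resupply is comparable.

Use the full maps and whole-droplet totals to compare the enzyme concentrations.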